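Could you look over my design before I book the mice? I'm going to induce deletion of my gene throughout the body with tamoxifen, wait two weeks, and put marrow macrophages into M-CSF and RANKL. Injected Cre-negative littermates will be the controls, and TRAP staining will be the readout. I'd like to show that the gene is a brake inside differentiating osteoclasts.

Add cultures in which you delete the gene after isolating the macrophages. Your present design could give extra osteoclasts without the gene doing anything during differentiation, perhaps through priming in the animal or an effect in earlier progenitors.

Take tamoxifen-naive floxed cells with and without CreERt2, and give each 300 nM 4-hydroxytamoxifen or vehicle for three days. Rest them for three more, confirm gene loss, and start RANKL. If both routes raise osteoclast numbers over their treated Cre-negative controls, your claim is supported. With an increase from injected mice alone, write that their marrow has greater osteoclast-forming capacity.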